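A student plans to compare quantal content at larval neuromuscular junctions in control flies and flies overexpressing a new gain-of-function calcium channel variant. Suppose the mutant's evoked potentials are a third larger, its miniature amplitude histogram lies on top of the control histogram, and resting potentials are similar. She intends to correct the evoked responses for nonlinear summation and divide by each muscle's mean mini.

Question 1. When can the mean mini be a misleading divisor?

It misleads when minis contain several vesicles, because their mean then overstates quantal size and the ratio understates release. This is a concern at fly junctions overexpressing Cacophony with S161L, where minis can stay enlarged even after blockers abolish the giant events. Several vesicles per mini is one possible explanation for that enlargement.

Question 2. Which observation decides whether the concern applies to her larvae?

The mini histograms coincide. Her mutant has neither an upward shift nor an extra tail of large events to inflate the mean. Carrying an overactive channel is not in itself a reason to reject the ordinary ratio, and she has no enlargement to explain with extra recordings in low calcium.

Question 3. How should she finish the analysis?

She should follow her plan, dividing each corrected evoked amplitude by the mean mini from the same muscle and comparing the genotypes. If the difference holds across animals, she should conclude that the mutant releases more quanta per impulse.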